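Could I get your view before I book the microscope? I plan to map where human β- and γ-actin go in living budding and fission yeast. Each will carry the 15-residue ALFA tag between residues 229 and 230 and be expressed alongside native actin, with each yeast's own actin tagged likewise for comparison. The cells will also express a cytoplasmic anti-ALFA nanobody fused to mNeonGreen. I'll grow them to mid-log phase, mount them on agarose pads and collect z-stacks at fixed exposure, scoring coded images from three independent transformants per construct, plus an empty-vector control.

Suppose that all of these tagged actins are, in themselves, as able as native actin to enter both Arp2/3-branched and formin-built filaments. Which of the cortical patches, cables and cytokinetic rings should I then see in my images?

Let's start with what the camera detects. It sees mNeonGreen, so a structure appears only if it concentrates nanobody above the cytoplasmic glow. We have assumed that tagged actin enters both kinds of filament, but is bare tagged actin what the cell has to work with? The ALFA nanobody binds with picomolar affinity, releases slowly and shares the cytoplasm with the monomers. Unless it is scarce, most tagged monomers will carry roughly 40 kDa of cargo before they polymerise, nearly doubling their mass.

Now we send that complex to each assembly machine. Arp2/3-branched filaments grow at free barbed ends and tolerate bulky subunits fairly well. Cables and rings depend on formins, whose FH2 dimer encircles the growing end and must accommodate each arrival. GFP-actin shows how selective this can be: in these yeasts it enters patches but is largely excluded from cables and rings. Our attachment site differs, so exclusion isn't certain, but the load is larger, and plentiful native actin competes for every addition.

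Could bare tagged actin enter first and be labelled afterwards? Some might, but little stays bare if nanobody is in excess. That excess also raises the background, against which a cable only a few filaments thick disappears long before a dense patch does. If human actin truly couldn't use formins, we would see patches alone, exactly as we would if the nanobody caused the exclusion. The empty vector cannot separate these explanations.

So we should expect cortical patches, with cables and rings faint or absent, in both yeasts and even with their own tagged actins. That would not demonstrate an isoform preference. Before booking the full session, let's fix cells expressing tagged actin without the nanobody, then stain for ALFA alongside phalloidin. Under your assumption, that should reveal all three structures. Phalloidin staining of nanobody-expressing cells will confirm that their unlit cables and rings still exist.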